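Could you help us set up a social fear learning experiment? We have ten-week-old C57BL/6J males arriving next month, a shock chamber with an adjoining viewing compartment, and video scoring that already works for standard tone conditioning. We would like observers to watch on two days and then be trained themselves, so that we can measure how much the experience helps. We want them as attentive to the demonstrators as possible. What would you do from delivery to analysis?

Above all, keep your observers with familiar cagemates. The usual way to make a mouse socially attentive is to house it alone briefly, but C57BL/6J observers isolated from the day before watching go on to acquire fear more weakly.

On delivery, arrange compatible groups of about four, preferably males already reared together, and watch for fighting. Leave them settled for two to four weeks, with demonstrators caged separately. Assign cages to watch paired tones and shocks, tones only, or unpaired tones and shocks. The tone-only condition is your baseline, and the unpaired one reveals nonassociative effects of distress. House and prime all three identically, and pilot the conditioning shock so that freezing does not saturate.

Twenty-four hours before starting, give each group a clean cage without changing its members.

On day one, prime each observer with five minutes in the conditioning chamber and one unsignaled 0.5 mA shock lasting two seconds. In the paired condition, it then watches two demonstrators get ten pairings, 120 seconds apart, with each shock ending a 30-second tone. Park waiting cages outside the room, because overheard calls can produce learning. Afterward, put every observer back with its own group for the night.

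On day two, repeat the observation. Let each observer wait alone in a clean cage for roughly 15 minutes, then present five tones alone and five pairings.

For analysis, use 100 × time immobile ÷ time scored, taking all 30 seconds of unshocked tones and the 28 seconds before each shock. Treat trials 1–6 as socially acquired fear, since no paired shock has yet arrived. Trials 7–10 measure direct acquisition, where isolation would cost you most.

This advice rests on little evidence, all from younger mice in mixed cages, so your adult males are an extrapolation. You can check it by adding isolated observers and isolated controls and testing whether housing interacts with observation.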